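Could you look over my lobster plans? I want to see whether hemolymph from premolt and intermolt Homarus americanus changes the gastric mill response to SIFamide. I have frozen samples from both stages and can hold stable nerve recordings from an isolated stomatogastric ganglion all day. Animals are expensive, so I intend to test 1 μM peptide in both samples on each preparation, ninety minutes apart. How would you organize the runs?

Assign each ganglion randomly to one molt stage and challenge it once, unless a pilot justifies reuse. In Jonah crabs, G-SIFamide in hemolymph leaves gastric mill activation depressed for hours, which would make your second sample seem falsely weak. Whether lobsters behave likewise is uncertain. To find out, apply your strongest treatment to a few ganglia, wash for ninety minutes, and repeat it unchanged. Compare the gastric mill responses themselves, including prolonged inferior cardiac bursts if present, since pyloric responses can survive desensitization. Share ganglia between samples only if the repeat matches.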